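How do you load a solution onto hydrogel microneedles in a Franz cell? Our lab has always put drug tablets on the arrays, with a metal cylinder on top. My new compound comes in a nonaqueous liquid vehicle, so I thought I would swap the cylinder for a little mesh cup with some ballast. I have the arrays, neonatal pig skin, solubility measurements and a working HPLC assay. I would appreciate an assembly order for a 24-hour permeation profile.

Skip the cup and let the cell's clamp hold a stiff perforated plate over the array. Ballasted mesh admits liquid, but does not reliably keep needles inserted. In a vehicle such as PEG 400, their only useful water source is the skin. If they ride up early, they never swell, and that replicate reads zero however good your compound is.

Build each cell in this order:

1. Attach skin dermatomed to roughly 350 µm to the underside of a 0.5 mm steel spacer ring. The array will sit inside the ring, where it has space to swell.
2. Rest the skin on dental wax and push the array in for 30 seconds. A flat syringe plunger helps where fingers won't fit.
3. Put a rigid steel grid across the ring and array. Start with a 28 mm disc, 0.5 mm thick, having about 60 mm² of central openings. Either round holes or a cross pattern will do.
4. Add the donor chamber and **clamp the entire stack to the receiver**. This is the step that matters most.
5. Pipette about 1 mL of formulation onto the grid and seal the top.
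6. Start sampling within 15 minutes, as drug can appear almost immediately.

Use your solubility figures to pick a receiver co-solvent level that maintains sink conditions, with 5–30% as a starting range. Run cells without needles instead of trying to seal off the surrounding skin. An adhesive foam border can also retain an array, but it covers some backing and may reduce permeation. If you consider denser arrays, check their penetration first.

Afterwards, look for swollen, embedded needles in every cell and a full set of holes with methylene blue. A blank receiver with unswollen needles and a mere imprint means the array came out.

This design has had little testing, with just one hydrogel and one skin type, and its failure rate is unknown. Do a trial assembly to see whether the spacer suits your backing as it expands.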